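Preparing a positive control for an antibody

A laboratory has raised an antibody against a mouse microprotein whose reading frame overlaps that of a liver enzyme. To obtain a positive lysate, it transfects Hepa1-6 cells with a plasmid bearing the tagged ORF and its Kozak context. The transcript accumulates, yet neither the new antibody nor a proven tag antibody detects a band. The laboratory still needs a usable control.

Minimal inserts can lack upstream sequence that helps ribosomes recognize an internal start. That help sometimes outweighs repression by upstream AUGs, so trimming can lower output.

Prepare two additional plasmids containing the whole native leader, one unchanged and one with its AUGs mutated. Leave everything downstream constant, assay protein and mRNA from all three, and select the best producer. Make the selection by DNA transfection, since a leader's advantage may fade with mRNA delivery and reverse in a cell-free system. Support comes from limited human work, making this direct check necessary in mouse cells.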